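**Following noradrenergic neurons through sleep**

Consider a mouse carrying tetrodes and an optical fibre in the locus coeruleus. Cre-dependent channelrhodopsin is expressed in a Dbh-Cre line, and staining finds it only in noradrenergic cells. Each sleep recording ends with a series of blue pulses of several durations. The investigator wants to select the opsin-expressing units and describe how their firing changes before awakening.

Selection should rest on firing rate during sustained light. A locus coeruleus neuron charges slowly, and with a small photocurrent it may need tens of milliseconds or longer to reach threshold. Insisting on tight locking to brief flashes therefore favours strong expression and, on limited evidence, omits a third to a half of excited cells. It also buys little protection, since these neurons seem to suppress their untransduced neighbours, making indirect excitation unlikely.

As a starting protocol, give fifteen 1 s pulses of about 20 mW at 20 s intervals. Pair each count with that from the second before. Tag units showing a consistent increase (permutation p < 0.01) and an unchanged waveform. Report latency and jitter, but never withdraw a tag because of them.

The case against indirect excitation comes from young rat slices, and findings elsewhere are mixed, so verify it in your mice, ideally by collision testing some slow responders. Because light may wake the animal, also look for simultaneously recorded unresponsive units, which argue against general arousal, and include opsin-free controls.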